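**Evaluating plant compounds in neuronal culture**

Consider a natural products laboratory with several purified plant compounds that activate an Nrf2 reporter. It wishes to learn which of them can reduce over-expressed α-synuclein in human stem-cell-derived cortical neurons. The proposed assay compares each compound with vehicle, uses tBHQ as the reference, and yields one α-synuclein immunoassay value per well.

A reference compound should produce the outcome being sought. In cultured mouse cortical neurons, 10 µM tBHQ does not meet this requirement: α-synuclein shows no detectable decline, even after trichostatin A (TSA) has freed Nrf2 from epigenetic repression. CDDO-TFEA given after TSA does meet it. A blank screen anchored to tBHQ could therefore discredit a usable pathway. Whether human neurons behave alike is unknown, so the benchmark must be validated locally.

Begin with astrocyte-free neurons, and test whether a 16-hour TSA exposure elevates Nrf2 mRNA. Titrate each activator, taking astrocyte SRXN1 as the measure of activation, and neuronal JUN and survival as measures of harm. Then pretreat neurons for 8 hours with 1 µM TSA, and run the candidates beside a 24-hour exposure to 250 nM CDDO-TFEA. Provide single-drug and Nrf2-knockout controls.

Read α-synuclein directly, together with HMOX1, NQO1, JUN and survival. Neither target induction nor low JUN can substitute for the protein measurement. Retain the candidates that reduce α-synuclein while sparing the neurons.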